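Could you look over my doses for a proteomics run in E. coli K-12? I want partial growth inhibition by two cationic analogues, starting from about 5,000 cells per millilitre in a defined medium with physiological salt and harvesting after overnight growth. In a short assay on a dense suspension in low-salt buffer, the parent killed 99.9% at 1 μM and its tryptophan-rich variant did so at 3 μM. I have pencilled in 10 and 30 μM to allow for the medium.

Measure each peptide's potency under your actual culture conditions before fixing either dose. Test twofold dilutions from about 0.4 to 100 μM with the same medium, inoculum and duration. Find the concentration that cuts metabolic activity by 90%, for example by XTT reduction, and start at one quarter to one half of it.

A shared tenfold correction assumes that salt handicaps both equally. A hydrophobic, tryptophan-rich analogue may lose so little activity that fewer cells, longer exposure and a gentler endpoint make up the difference. Your variant could then stop growth near 3 μM, and 30 μM would leave no harvest. The parent, if salt-sensitive, might need tens of times its buffer value. Killing in phosphate-buffered saline will help you tell them apart.

Without a pilot, I would try 0.75 to 1.5 μM for the variant and 8 to 15 μM for the parent. These guesses rest on limited yeast evidence, so keep a dilution plate alongside. Harvest only cultures with substantial but reduced growth and mostly intact membranes.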